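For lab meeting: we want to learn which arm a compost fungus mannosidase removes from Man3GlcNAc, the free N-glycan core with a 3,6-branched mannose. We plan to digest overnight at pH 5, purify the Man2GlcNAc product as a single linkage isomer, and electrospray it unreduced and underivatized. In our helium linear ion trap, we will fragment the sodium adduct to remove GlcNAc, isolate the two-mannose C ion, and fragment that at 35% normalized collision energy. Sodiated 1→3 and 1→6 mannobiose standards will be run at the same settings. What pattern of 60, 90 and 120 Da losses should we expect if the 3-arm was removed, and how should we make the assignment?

If your enzyme removes the 3-arm, it leaves Manα1→6Manβ1→4GlcNAc, with a sodium adduct at m/z 568. Losing the 203 Da GlcNAc residue gives the C ion at m/z 365, which is effectively sodiated mannobiose with the branching mannose as its new reducing end.

That ring can open and undergo retro-aldol cleavage, with losses determined by where it is substituted. A 1→6 linkage permits losses of 60, 90 and 120 Da, giving m/z 305, 275 and 245, usually in decreasing abundance. A 1→3 linkage gives mainly the 90 Da cross-ring loss alongside dehydration, with little or no loss of 60 or 120. The peak at 275 therefore cannot decide the matter alone.

Could your handling create a misleading pattern? Sugar residues can migrate during activation, but that is chiefly a problem of protonated ions, and you are selecting sodium adducts. Leaving the glycan unreduced can make fragments from opposite ends indistinguishable, but GlcNAc puts your reducing-end disaccharide at m/z 406, well clear of 365. Overnight incubation at pH 5 is too mild for appreciable acid hydrolysis or alkaline peeling. A mannosidase can also transfer mannose, but in a dilute digest that would be expected to add minor isomers, and you are purifying the product as a single one. Finally, collision energy affects peak ratios, but your standards have the same mass and charge and receive the same activation.

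None of these poses a material risk to the assignment, so go ahead as planned. Assign removal of the 3-arm if you see strong 305 with 275 and 245, matching the 1→6 standard, and removal of the 6-arm if 275 dominates the cross-ring fragments, matching the 1→3 standard.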